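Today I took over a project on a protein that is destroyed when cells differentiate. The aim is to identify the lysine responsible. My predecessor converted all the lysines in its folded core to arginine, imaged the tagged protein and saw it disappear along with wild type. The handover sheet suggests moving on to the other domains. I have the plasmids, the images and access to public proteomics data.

I am keeping the core on my list. One substitution there could be protective while its companions cancel the benefit, perhaps by destabilizing the protein. How often that happens is unknown, but I can check here. I will pick the lysines with reported ubiquitination, including those in the core, and change them to arginine separately and in one small group. For each construct, I will measure abundance against wild type before differentiation, then score persistence. A weak starting signal would make loss especially hard to interpret, and even a normal one cannot clear the core.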